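In the inbred, repeat-rich spider Stegodyphus dumicola, with shallow PacBio long reads (about 9×), filtering short-read contigs by depth and length makes the DBG2OLC genome assembly longer and more contiguous. This holds even though filtering discards most contigs and about 40% of all contig bases. Supplying every contig therefore gives a shorter, more fragmented assembly.

DBG2OLC uses contigs, sequences assembled from short reads, as anchors for finding overlaps between long reads. A contig's depth is how heavily reads cover it. One possible explanation for the gain is that unusually deep contigs are collapsed repeats linking unrelated reads, while shallow or tiny ones anchor poorly. Alternatively, removing tiny contigs may account for it all.

For this spider, use both filters. The assembly recovers about nine in ten conserved genes, but remains roughly 40% below the estimated genome size. Better accuracy from filtering isn't established.

Whether the gain extends to other species, less repetitive genomes, Nanopore reads or other contig assemblers also isn't established. For other DBG2OLC projects with shallow, noisy long reads, run this check:

1. Build contigs, for example with SparseAssembler, and plot depth against length.

2. Prepare three sets: all contigs, those longer than 300 bp, and those passing both length and depth limits. The spider's depth limits, above 14 and below 40, are specific to its data. First try 0.5 to 1.5 times the depth where long contigs cluster. In heterozygous genomes, also try a lower floor, because half-depth contigs can be real.

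3. Run DBG2OLC on each set with identical settings, using `LD 0` to recompute the compressed reads. Start from `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`, which is tuned for the spider assembly's length and contiguity. Dropping long reads under 1 kb is a workable choice.

4. Compare total length and N50, the length at which pieces that long or longer hold half the assembly.

5. Misjoins can inflate N50, and duplication can inflate length. Polish any filtered winner and the unfiltered control, for example with Pilon. Compare completeness and duplication of conserved genes with BUSCO, and how well short reads map back. Short reads can miss misjoins, so also map the long reads and compare how often several break off together.

Use all quality-passed short reads for polishing, mapping and estimating genome size, since these steps don't use anchors. Keep deep contigs when organelles or repeats are your target.

If filtering gives no gain or worsens the quality checks, keep all contigs. Otherwise, use the length cutoff alone if it does at least as well, and both filters if they win.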